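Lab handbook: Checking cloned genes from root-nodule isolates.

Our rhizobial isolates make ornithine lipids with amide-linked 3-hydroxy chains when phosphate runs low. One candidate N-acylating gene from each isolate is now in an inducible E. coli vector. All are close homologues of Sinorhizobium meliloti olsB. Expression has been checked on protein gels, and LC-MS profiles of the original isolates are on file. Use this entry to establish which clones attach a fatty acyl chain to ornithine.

Supplemented lysate is the first choice for adenylating enzymes, such as GH3-like proteins, which need free fatty acid and can appear inactive in cells. OlsB uses acyl-ACP, so screen these clones in culture as usual.

1. Induce each clone in growing E. coli, whose fatty acid synthesis supplies the donor.
2. Grow an empty-vector culture alongside to reveal host background.
3. Extract the pellets by Bligh–Dyer to recover their lipids for LC-MS.
4. Search for both lyso-ornithine lipid and diacylated lipid, because host enzymes may add a second chain.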